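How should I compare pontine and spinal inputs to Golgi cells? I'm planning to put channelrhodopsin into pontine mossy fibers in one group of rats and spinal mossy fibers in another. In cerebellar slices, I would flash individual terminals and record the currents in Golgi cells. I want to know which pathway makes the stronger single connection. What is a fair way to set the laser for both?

**Best answer:** Give every terminal its own recruitment curve, and compare the pathways where success amplitude levels off. Block inhibition and collect 80–100 trials per energy, with 100 µs, 473 nm pulses at 1 Hz in a 9 µm spot.

Turning the laser down until it often fails sounds fairer. In mouse Golgi cells, though, the currents that remain are delayed and very roughly 40% of plateau size. If that affects your pathways unequally, it could create or hide a difference. A shared power setting is risky too, since the energy required in mice spans about twentyfold across sites.

Not every lab gets the same result, and you have rats, so test a few terminals from each pathway. Interleave 80–100 trials each of darkness, threshold light and plateau light, without 4-aminopyridine, and score a common 10–15 ms window. Small, late events above the dark rate are evoked. If they only equal it, tighten the window and average the successes again.

Unless threshold and plateau sizes agree in both pathways, compare plateau amplitudes.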